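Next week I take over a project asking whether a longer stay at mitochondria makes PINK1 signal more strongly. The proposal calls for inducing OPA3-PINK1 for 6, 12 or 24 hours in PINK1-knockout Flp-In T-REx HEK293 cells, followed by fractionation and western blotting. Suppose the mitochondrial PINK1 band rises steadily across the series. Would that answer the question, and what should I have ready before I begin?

A rising band would only tell me that induction and targeting work. In this background, the OPA3 construct accumulates with no detectable phosphorylation of ubiquitin or Parkin, and collapsing the membrane potential doesn't rescue it. I need a phospho-Ser65 ubiquitin antibody above all.

I also need a construct I can switch on. That means HSP60's first 27 residues attached to PINK1 111–581. I mustn't start later than Ile111, or I'll get normal expression without activation. Each induction will finish with 3 hours of 10 µM CCCP or vehicle, and my cold isolation buffer needs protease and phosphatase inhibitors and 200 mM chloroacetamide.

The anchor's behavior varies from lab to lab, so I'll give it one comparison in our cells against wild type, D384A and the presequence fusion. Any signal it gives must survive turning expression down to the depolarized wild-type level before I call it active. Most likely I'll see lots of anchored protein, with phospho-ubiquitin only in the CCCP-treated wild-type and HSP60 lanes. Then I'll run the induction series with HSP60-PINK1 and plot phospho-ubiquitin against induction time.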